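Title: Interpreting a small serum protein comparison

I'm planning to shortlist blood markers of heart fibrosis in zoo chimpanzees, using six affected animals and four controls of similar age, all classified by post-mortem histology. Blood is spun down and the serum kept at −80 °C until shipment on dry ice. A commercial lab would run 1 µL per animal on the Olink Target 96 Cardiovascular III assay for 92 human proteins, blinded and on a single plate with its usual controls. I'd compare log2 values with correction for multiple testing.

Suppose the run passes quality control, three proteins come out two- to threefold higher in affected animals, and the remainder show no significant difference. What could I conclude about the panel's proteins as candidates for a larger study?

Your proteins first pass from tissue into blood, where levels also reflect other organs and renal clearance. Clotting then traps some and releases others from platelets, and spinning removes whatever remains cell-bound. This could produce a twofold difference if affected animals were sampled nearer death or their blood stood longer, so check the records, although nothing you describe indicates that imbalance. Freezing and dry-ice shipment should lose little.

In the assay, each protein must bind two antibodies to generate the DNA that is counted, so a chimpanzee substitution could hide it. However, our proteins are roughly 99% identical, so I would expect only occasional failures. A partial loss of binding would generally affect both groups equally and preserve the fold difference. Treat any protein below detection as untested.

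At the final calculation, six versus four animals with correction across 92 tests will reveal only large, consistent differences, so real but moderate effects could easily be missed.

You can reasonably shortlist the three as candidates associated with fibrosis, expecting their effects to shrink somewhat in a larger study. The other 89 are not ruled out, and any with promising effect sizes and wide confidence intervals may deserve carrying forward too.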